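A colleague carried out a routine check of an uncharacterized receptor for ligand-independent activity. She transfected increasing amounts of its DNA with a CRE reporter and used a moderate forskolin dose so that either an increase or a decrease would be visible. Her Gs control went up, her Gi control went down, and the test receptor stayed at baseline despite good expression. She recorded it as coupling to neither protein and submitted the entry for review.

The experiment was sound, but the entry claims too much. Her controls show that the assay detects each pathway acting alone. A receptor engaging both can push cyclase in opposite directions by similar amounts, and raising its expression need not break the tie. The supported finding is no net response under this treatment.

The most useful addition is to change background stimulation. She should run a forskolin curve, then repeat her DNA series without forskolin, at a submaximal dose and at a high dose, normalizing to matched empty vector each time. Stimulation at the bottom and suppression at the top would suggest dual coupling.

Because such reversals are sparsely documented, she should also interrupt each pathway. With pertussis toxin at submaximal forskolin, a graded rise over vector would indicate Gs previously masked by Gi/o. In Gαs/olf knockouts that retain a workable forskolin response, suppression absent from parental cells would indicate Gi. Her control receptors should accompany both tests, with dissociation BRET as confirmation.

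If everything remains flat and the controls perform, she can record no detectable constitutive Gs or Gi activity.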